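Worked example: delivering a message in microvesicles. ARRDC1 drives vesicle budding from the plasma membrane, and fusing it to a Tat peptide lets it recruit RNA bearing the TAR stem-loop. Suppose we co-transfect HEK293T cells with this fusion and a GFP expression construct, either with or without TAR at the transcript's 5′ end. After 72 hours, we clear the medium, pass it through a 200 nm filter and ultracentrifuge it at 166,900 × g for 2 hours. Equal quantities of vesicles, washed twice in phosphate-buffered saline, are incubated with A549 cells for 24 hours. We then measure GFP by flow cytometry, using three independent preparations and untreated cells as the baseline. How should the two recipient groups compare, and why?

As an ARRDC1 vesicle buds, it encloses a small sample of cytoplasm along with anything bound to ARRDC1. The Tat peptide binds TAR, so tagged GFP transcripts are concentrated at the budding site, while untagged transcripts enter only by chance. Once released into a recipient's cytoplasm, each intact message can be translated many times.

The producer cells also contain GFP protein, so we might wonder whether recipients could glow simply by taking that up. Some will be carried over, but to explain a difference between the groups, it would have to be more abundant in the TAR vesicles. Both sets of producers make the same protein, and Tat recruits the RNA without binding GFP itself. A stem-loop at the 5′ end would, if anything, tend to reduce translation in the producers. With free protein washed away and equal quantities of vesicles added, carryover should contribute a modest background to both groups and leave their order unchanged.

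We therefore expect A549 cells given the TAR-GFP vesicles to be brighter at 24 hours, with a higher median fluorescence and a larger fraction above the gate set on untreated cells. Those given vesicles made without TAR should lie at or a little above the untreated baseline. The size of the gap will depend on loading and delivery efficiency, but its direction should hold across the three preparations, because TAR puts more translatable GFP message into the vesicles.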